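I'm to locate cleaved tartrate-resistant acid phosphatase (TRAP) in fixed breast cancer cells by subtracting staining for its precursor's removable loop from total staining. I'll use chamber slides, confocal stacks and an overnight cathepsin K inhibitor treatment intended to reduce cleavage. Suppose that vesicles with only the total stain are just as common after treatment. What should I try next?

My readout equates no binding with no site, yet a site can be present and obstructed. The receptor Siglec-1, for instance, partly escapes one antibody by holding sugars on its own cell. If folding or a partner shelters TRAP's loop, I'd count precursor as cleaved however well the drug worked.

Such vesicles do occur in cells with no detectable cleaved TRAP, probably for that reason. Cleavage can also survive cathepsin K inhibition, so unchanged images would be doubly ambiguous.

Before raising the dose, I'll use reducing blots to check the treated cells and to find parental or mock-transfected cells showing only precursor. I'll stain and image three independent cultures of those exactly like the experimental cells. If the mismatch remains, I'll record the contents as cleaved protein, masked precursor, or both.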